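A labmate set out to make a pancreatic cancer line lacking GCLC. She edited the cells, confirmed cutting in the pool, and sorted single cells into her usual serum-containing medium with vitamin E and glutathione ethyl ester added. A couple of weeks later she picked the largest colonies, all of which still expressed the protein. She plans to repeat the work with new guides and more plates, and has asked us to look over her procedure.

Her guides already cut, so the first thing to change is the medium, which probably selected against complete knockouts. Without GCLC, pancreatic cancer cells are lost primarily to apoptosis. Vitamin E guards against ferroptosis and leaves that death untouched, while the ethyl ester is not a dependable way to restore glutathione.

She should sort into medium containing **3 mM plain reduced glutathione together with 100 µM β-mercaptoethanol**. That means 0.92 mg of glutathione per mL of medium, dissolved in water just before use, and a 1:550 dilution of 55 mM β-mercaptoethanol. Both should stay in for routine culture. A good four-day growth curve is no reason to drop β-mercaptoethanol, since colonies rarely form on glutathione alone. She should also pick the small latecomers, then verify them by sequencing and immunoblotting.

Experience elsewhere is mixed, so she should test her clones with a 96-hour withdrawal. Partial rescue by 20 µM Q-VD-OPh, with none by 10 µM vitamin E, supports apoptosis. If BODIPY C11 oxidation rises and vitamin E rescues, she should add ferroptosis protection.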